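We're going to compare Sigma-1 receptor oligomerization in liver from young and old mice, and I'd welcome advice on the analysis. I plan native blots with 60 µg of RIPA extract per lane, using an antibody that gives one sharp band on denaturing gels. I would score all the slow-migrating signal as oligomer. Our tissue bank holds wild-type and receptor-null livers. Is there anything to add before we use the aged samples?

Add one pilot gel. Native Sigma-1 receptor blots can show a high region that looks like a large complex yet persists without the receptor, even when the antibody is clean after SDS-PAGE. That occurs in RIPA lysate of a human cell line, and whether liver behaves likewise is not established. If it does, your scoring would exaggerate the oligomer share.

1. Extract wild-type and receptor-null liver identically.
2. Run them unheated, side by side on a native gel at your intended 60 µg, and image below saturation.
3. Compare each region between genotypes. Keep it if it vanishes in the null, however high it runs. Exclude it if it is unchanged.
4. If a region only fades, treat it as mixed. Try a lower load, such as 25 µg, or a different antibody, and repeat the comparison.

Then run the young and old samples under the conditions you settle on. In each lane, divide the receptor-dependent oligomer signal by that signal plus the protomer signal, and compare this fraction of extracted receptor between ages.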